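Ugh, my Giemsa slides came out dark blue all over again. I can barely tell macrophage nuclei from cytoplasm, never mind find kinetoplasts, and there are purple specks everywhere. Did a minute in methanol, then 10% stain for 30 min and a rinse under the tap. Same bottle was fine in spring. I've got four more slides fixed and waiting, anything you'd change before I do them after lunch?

My bet is overstaining with alkaline water, plus precipitate from ageing stock. Dilute in phosphate buffer at pH 6.8 to 7.0 to reduce the blue. Take stock from the top without shaking, filter it, and make 5% just before use.

Try one slide for 15 to 20 minutes. Flood the stain off with buffer, since tipping it off first deposits the surface scum, then rinse briefly in buffer. You want pale blue cytoplasm, purple nuclei and darker kinetoplasts. Adjust the time before doing the other three, and if it's still muddy, borrow another bottle, as yours may have taken up moisture.

Keep the dark slides too. A few quick dips in methanol and a buffer rinse often remove specks and excess stain.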